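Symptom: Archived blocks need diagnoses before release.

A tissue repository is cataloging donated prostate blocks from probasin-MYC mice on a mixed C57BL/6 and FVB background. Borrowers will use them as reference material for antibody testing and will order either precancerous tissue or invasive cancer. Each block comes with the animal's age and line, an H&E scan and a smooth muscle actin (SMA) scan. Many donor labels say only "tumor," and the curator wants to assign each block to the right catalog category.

Obtain a p63 or keratin 5 stain before listing any block as cancer. That listing requires infiltrating glands with no basal cells whatsoever. The existing SMA scans cannot establish it, because MYC-driven cribriform lesions can be stripped of nearly all muscle while still in situ. Borrowers would receive precursors labeled as carcinoma.

Cut consecutive sections for H&E, SMA and the basal marker so that borders can be matched. Repeat any run in which benign glands fail to show basal cells. A luminal keratin is no replacement, since precursors express it too.

Follow each SMA-poor border, particularly around cribriform glands, looking for thin basal cells and outgrowths. Do not pass over quiet-looking nuclei. Atypia is strong in prostatic intraepithelial neoplasia (PIN), declines through cribriform growth and microinvasion, and returns in larger tumors.

| Catalog entry | Architecture | Basal cells |
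|---|---|---|
| PIN | Polarized atypical cells line open lumens. | Most remain. |
| Cribriform PIN | Unpolarized layers bridge lumens without entering stroma. | Some remain. |
| Apparent microinvasion | Small buds reach stroma through SMA gaps. | Record their status. |
| Unequivocal carcinoma | Glands infiltrate stroma or fat. | None remain. |

Check a second level whenever basal cells seem absent, and never merge the bottom two entries. Candidates awaiting stains should read "suspected invasion." Lymphocytes nearby are suggestive without being proof. Neither Nkx3.1 loss nor increased MYC is required, as Nkx3.1 may recover and MYC may weaken in these lesions, although accounts of Nkx3.1 disagree.

Compare diagnoses with age. On FVB, the lower-expressing line shows ventral PIN by four weeks, occasional cribriform change from eight weeks and microinvasion at about a year, while the higher-expressing line runs faster. Reexamine basal stains if carcinoma is common far ahead of schedule.

These descriptions come from FVB mice and supply no error rates or validated size thresholds. Revalidate them on your mixed background, grading a starter batch with and without basal staining, and settle the rules before cataloging the rest.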